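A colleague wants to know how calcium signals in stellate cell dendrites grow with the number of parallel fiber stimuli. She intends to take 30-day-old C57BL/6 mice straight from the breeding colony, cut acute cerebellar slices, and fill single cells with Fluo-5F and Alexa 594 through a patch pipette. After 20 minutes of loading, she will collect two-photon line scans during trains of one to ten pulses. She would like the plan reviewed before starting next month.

Go ahead with the plan as written. The scheduling concern in cerebellar interneuron imaging arises when mice are injected with AAV2/1-hSyn-D3cpv and then left for the customary three weeks. Cells near that injection are usable only until about day 6, after which axons visibly bleb and cells die, for reasons still unknown. Her mice have had no injection, and the indicator is a synthetic dye that enters the cell minutes before measurement. She therefore has no use for mannitol pretreatment or a virus dilution pilot.

The usual slice procedure will answer her question.

1. Cut the slices and let them recover in oxygenated artificial cerebrospinal fluid for about an hour. Keep the recording temperature constant, because it affects transmitter release and calcium clearance.
2. Patch a healthy-looking cell in the outer molecular layer, and use the Alexa fill to confirm its shape.
3. Allow the planned 20 minutes for loading, and check that red fluorescence at the chosen dendrite has leveled off. A rising dye concentration would change the signal during the experiment.
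4. Place the stimulating electrode among the parallel fibers, find a responsive stretch of dendrite, and hold the stimulus strength fixed.
5. Deliver the different train lengths in shuffled order, leaving time for calcium to return to baseline. Repeat each several times at low laser power.
6. Divide the change in green fluorescence by the red fluorescence. Check that the largest responses remain well below dye saturation, which would flatten the curve.
7. Monitor access resistance and resting fluorescence, and exclude cells that drift beyond limits chosen beforehand.

She should then plot response against pulse number for each cell, keeping track of which animal it came from. The plan is approved, and she can start on the intended date.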